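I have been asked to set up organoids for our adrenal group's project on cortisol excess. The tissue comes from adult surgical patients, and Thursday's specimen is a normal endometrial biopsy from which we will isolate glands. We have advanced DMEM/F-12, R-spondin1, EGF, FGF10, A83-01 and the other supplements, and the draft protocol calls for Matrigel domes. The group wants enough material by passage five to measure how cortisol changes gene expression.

Is there any reason to change the format? There would be if I were growing the cells that make the cortisol. Primary adult human adrenocortical cells tend to grow adherently in Matrigel, and most are lost at passaging. They have limited capacity to divide and form organoids by gathering together, which a gel probably hinders. I would seed those without matrix on low-adhesion plates and use them by passage three.

Thursday's specimen, though, is endometrium. Its glands contain epithelial progenitors that build organoids by dividing within a matrix, and domes are the established way to expand them over many passages. The draft can stand.

I will digest the biopsy, collect the gland fragments and resuspend them in ice-cold Matrigel. Once the domes have set at 37°C, I will add standard endometrial organoid medium and change it every two to three days. I will look for hollow spheres during the first week, then fragment and re-embed them as they fill the domes. Passage five is a reasonable target for the cortisol treatment.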